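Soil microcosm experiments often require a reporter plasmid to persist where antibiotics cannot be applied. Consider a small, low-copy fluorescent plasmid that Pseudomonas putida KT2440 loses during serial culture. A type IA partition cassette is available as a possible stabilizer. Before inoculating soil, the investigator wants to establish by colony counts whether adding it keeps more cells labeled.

Build lacIq into the plasmid backbone, and enclose the cassette between two symmetric, high-affinity lac operators. The overproduced LacI occupies these sites and can act as a wall against ParB. Operators alone are insufficient, and P. putida has no native lac system to fill them.

The wall is useful because ParB moves from parS along neighboring DNA, sometimes for kilobases, and may shut down replication or marker genes. Simple insertion can thus make a good stabilizer appear useless, even between terminators.

Place the promoter, entire operon and parS inside the operators. Place the origin, replication genes, resistance gene and fluorescent reporter outside, and avoid lac inducers.

Grow three independent unselected cultures and plate without antibiotic after 0, 20 and 40 generations. Retention is the plasmid-bearing share of all colonies. Verify fluorescence scoring by replica plating.

The approach rests on slender evidence from E. coli. In Pseudomonas, confirm rapid baseline loss, compare empty and cassette plasmids with and without lacIq, and determine copy number by qPCR.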